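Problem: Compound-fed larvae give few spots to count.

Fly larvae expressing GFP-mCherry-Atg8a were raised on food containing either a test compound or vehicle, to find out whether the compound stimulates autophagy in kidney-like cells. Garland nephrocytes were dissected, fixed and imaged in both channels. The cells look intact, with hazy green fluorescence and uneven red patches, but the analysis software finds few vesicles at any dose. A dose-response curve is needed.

Likely cause: These cells probably destroy the reporter too rapidly for large labelled vesicles to build up. Stimulating autophagy makes them fainter, and the red patches may be aggregates of cleaved mCherry. Lowering the detection threshold or taking a red/green ratio will therefore not rescue the assay.

Remedy: Switch off spot detection and quantify GFP across the entire cell.

1. Use one reporter stock and rearing temperature for all doses.
2. Choose a single exposure that keeps faint cells above background without saturating bright ones.
3. Trace cells at a consistent depth and record mean GFP minus background.
4. Average the cells from each larva, using the same selection rule throughout.
5. Divide by the mean of vehicle-fed larvae and plot against dose. A fall below one suggests increased autophagy.

Verification: Laboratories have had mixed results with this readout, so confirm that Tor knockdown dims your cells and Atg5 knockdown brightens them. A compound could also dim cells by slowing translation or changing their size. Check that it leaves plain GFP under the same driver unchanged, and confirm important effects by electron microscopy.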